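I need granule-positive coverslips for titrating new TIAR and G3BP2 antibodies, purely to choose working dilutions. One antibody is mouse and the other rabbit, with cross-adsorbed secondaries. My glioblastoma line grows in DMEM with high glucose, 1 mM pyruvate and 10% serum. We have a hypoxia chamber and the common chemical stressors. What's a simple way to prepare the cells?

Cross-reaction is the common concern in double staining, but your different hosts and cross-adsorbed secondaries deal with it.

Whenever cells are stressed in their regular medium, it is worth asking whether an ingredient opposes that particular stress. Pyruvate can prevent the granules induced by acute hypoxia, which is why hypoxia experiments on these cells call for removing it an hour ahead. You only need something to stain, however, and the standard inducer for that is arsenite, which works routinely in complete DMEM, pyruvate included.

Leave the cells in their medium and add 0.5 mM sodium arsenite for 30–60 minutes, handling it and the waste as toxic. Fix together with untreated coverslips, run your dilution series, and choose the dilutions that give crisp, coincident cytoplasmic foci with the least background.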